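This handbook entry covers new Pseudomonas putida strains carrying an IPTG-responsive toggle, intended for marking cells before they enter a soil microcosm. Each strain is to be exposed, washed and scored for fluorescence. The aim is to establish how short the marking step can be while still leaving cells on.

1. Split one culture between usual and fivefold IPTG. With E. coli's pTAK117 toggle, a dose adequate continuously can inflate the minimum over twofold, whereas quintupling it switches roughly one-third to one-half in 30 minutes. Other hosts need checking.
2. Pulse for 30, 60, 120 and 240 minutes to bracket switching.
3. Wash twice and regrow for three hours to reveal memory, watching for impaired growth.
4. Score at least 500 cells per condition against uninduced cells, since positives may be dim.
5. If switching comes earlier, cross several doses and durations. Otherwise, go higher once before keeping the usual dose. Record each minimum with its dose.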